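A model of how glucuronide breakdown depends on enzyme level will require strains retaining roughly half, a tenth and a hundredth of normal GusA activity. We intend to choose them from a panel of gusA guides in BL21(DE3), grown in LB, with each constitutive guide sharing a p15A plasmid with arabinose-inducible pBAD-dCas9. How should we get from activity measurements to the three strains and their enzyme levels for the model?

A hasty calibration at 0.2% arabinose would assign the wrong enzyme levels, because that dose lowers GusA without any guide.

Write activity per cell as A = B + r(N − B), where B is the baseline without glucuronide, N is no-guide activity with it, and r is the share of that rise a guide leaves. Then r = (A − B)/(N − B). An error in A is therefore multiplied by 1/(N − B). Arabinose shrinks this denominator, so even matched controls leave guides poorly resolved. Without it, N is about 100 times B, and the best guides still bring A near B.

To obtain these values, dilute overnights 1:50 into selective LB with 1 mM p-nitrophenyl glucuronide and no added sugar, omitting the glucuronide for B. Assay washed, permeabilized cells after 3 hours at 37°C. Pilot the control and a few strong guides with parallel 0.2% arabinose cultures. Once good guides approach B uninduced, measure the panel, choose the strains with A/N nearest 0.5, 0.1 and 0.01, and run the breakdown experiments without arabinose too.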